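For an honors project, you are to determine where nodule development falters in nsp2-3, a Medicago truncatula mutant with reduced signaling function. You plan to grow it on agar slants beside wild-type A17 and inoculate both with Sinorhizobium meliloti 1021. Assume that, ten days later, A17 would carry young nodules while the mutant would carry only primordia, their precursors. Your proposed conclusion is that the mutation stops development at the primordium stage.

Question 1. Why would that conclusion be unsafe?

It treats the response to one bacterium as a fixed property of the plant. The early lag of nsp2-3 occurs with 1021 but is not visible with Sinorhizobium medicae WSM419. A17 offers no clue, since its timing looks the same with either. Stopping at day 10 also confuses slowness with arrest, because the mutant makes undeveloped nodules with 1021 by day 18.

Question 2. What experiment should replace it?

Set up four groups: mutant with 1021, A17 with 1021, mutant with WSM419 and A17 with WSM419. Inoculate five-day-old seedlings at an optical density (OD600) of 0.1. Stage the roots microscopically and count primordia and nodules after 4, 10 and 18 days. Judge each mutant group against A17 given the same strain.

Question 3. Does a punctual start with WSM419 mean the mutant is normal?

No. Its infection threads, the tubes that admit bacteria, are often abnormal, and its day-18 nodules are short and mostly white rather than pink. Write up early timing and remaining defects separately for each strain.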